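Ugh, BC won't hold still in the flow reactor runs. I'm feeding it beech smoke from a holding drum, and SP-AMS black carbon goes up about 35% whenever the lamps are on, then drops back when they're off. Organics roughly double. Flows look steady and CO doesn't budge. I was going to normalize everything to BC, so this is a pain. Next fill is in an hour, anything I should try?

Most likely your BC is steady and the SP-AMS is seeing more of it. Fresh, fractal soot spreads out in the particle beam, so some misses the laser. With the lamps on, organic coatings make the particles rounder and better focused, which can easily add 35%. I'd normalize to lamps-off BC, interpolated across each lamps-on period to follow the drum's decay.

The other candidate is organic fragments being counted as BC. Before the fill, compare C1+, C3+ and C5+ in your existing high-resolution data. If they rise together, that favors better collection. If the increase is mostly C1+, constrain it from C3+ using your calibration soot's ratio, and check the fits at m/z 36 and 60. If the beech was smoldering and C5+ and larger clusters dominate, the laser may be charring organics. In that case, use only C1+ to C4+ for both BC and its calibration, and check against filter EC later.

On the next fill, alternate lamps off and on, allowing at least three residence times to settle, and record a couple of minutes with the laser off in each state, assuming the tungsten vaporizer is fitted. Any apparent BC remaining with the laser off is interference, though this won't reveal charring. If you can borrow an SP2, put it on the outlet, since steady SP2 mass would confirm a response change. An aethalometer won't settle it because coatings also enhance absorption. Leave laser alignment until after this series so the runs stay comparable.

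If the drum decays too unevenly to interpolate, use background-subtracted CO with a separate particle wall loss correction. Take your organic enhancement from the laser-off data too, because better focusing could be inflating that doubling.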